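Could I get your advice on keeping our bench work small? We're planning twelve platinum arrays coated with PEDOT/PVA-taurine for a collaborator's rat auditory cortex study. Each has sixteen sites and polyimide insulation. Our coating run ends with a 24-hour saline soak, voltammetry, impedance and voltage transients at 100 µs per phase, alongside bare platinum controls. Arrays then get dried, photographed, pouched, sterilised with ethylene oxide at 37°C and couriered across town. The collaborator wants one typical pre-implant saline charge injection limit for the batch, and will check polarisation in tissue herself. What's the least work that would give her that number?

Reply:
Your coating run already produces voltage transients, so the question is whether those can supply her number. Pulse width could spoil that, because the injection limit generally rises with longer phases. However, a value labelled as 100 µs per phase is a usable reference, and she is checking polarisation in tissue herself. That check also covers the gap between saline and cortex, so protein solutions or tissue mimics would add little.

Variation across 192 sites doesn't call for more work either. She wants a typical value, and your existing impedance and voltammetry will show whether the batch is uniform enough for a median to represent it.

What matters more is that you measure a freshly soaked hydrogel, while she implants one that has since been dried, sterilised and rewetted. Drying collapses the PVA network, and the coating's advantage at short pulses depends on ions moving quickly through that network to the PEDOT. It may reswell completely, and 37°C is mild, but shrinkage can also loosen its contact with platinum, and ethylene oxide could alter the polymer. Neither dry photographs nor bare platinum controls would tell you how well it recovers. I think a large loss is unlikely, but a moderate shift is plausible enough that I wouldn't label the earlier figure pre-implant.

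I would put one extra array, or a reject with working sites, through the same coating, testing, drying and sterilisation as the twelve. After aeration, keep it back, rehydrate it in saline for as long as she will before surgery, and repeat only the 100 µs transients on its working sites. Raise the current until the electrode potential, with the access voltage subtracted, reaches your usual water window limit, then divide charge per phase by geometric area. Send her the median and range, stating the pulse width, soak time and that they come from one sterilised companion array. That should take about an afternoon and leaves all twelve pouches sealed.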